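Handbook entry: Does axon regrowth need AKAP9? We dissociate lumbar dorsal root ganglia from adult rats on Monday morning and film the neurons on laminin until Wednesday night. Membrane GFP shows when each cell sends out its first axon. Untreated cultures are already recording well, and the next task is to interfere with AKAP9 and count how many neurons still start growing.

1. Before plating, nucleofect membrane GFP and BFP-marked Cas9 targeting AKAP9, with non-targeting controls alongside. Knockout acts soon enough to block initiation.
2. Keep the Golgi-displacing AKAP9 fragment for brief readouts at 24–36 hours. It compromises longer survival, and dying neurons mimic blocked ones.
3. Stain spare dishes for AKAP9 and GM130 at 48 hours, because depletion takes time and guides vary.
4. Film from 24 to 64 hours. Score initiation among viable, initially axonless, BFP-positive neurons, and compare deaths separately, so that cell loss cannot pass for inhibition.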